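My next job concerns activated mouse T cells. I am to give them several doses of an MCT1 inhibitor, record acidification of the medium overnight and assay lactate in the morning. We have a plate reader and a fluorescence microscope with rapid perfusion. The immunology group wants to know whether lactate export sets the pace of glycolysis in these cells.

A quick answer would credit any fall in output to limited export, when fewer cells, acidic cytoplasm or sensitivity to lactate could be responsible. Nor can I assume output will hold. It does under partial blockade in glycolytic pancreatic cancer cultures, perhaps because lactate builds up and restores efflux. But results differ between labs, and lactate strongly slows glycolysis in mouse T cells. I need my own measurements.

First, I'll follow medium pH for 16 hours in dense cultures, with and without drug, buffered only by 2 mM each of HEPES and MES, checking that T cells tolerate this. Summing each pH change times buffering capacity gives acid output, which I'll check against final lactate. I'll compare entire curves, since accumulating acid slows the controls too.

Second, I'll measure permeability. I'll equilibrate cells carrying a pH dye with 30 mM lactate for five minutes, then switch to lactate-free solution, with drug in both. A 25-millisecond switch works, whereas sluggish exchange reads too low. Permeability is the initial rate of pH rise times intrinsic buffering capacity, divided by the product of internal proton and lactate concentrations. Internal lactate is 30 mM × 10^(intracellular pH − loading pH). I'll repeat this after the overnight treatment, because another MCT isoform can be upregulated.

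Third, I'll read intracellular pH at every dose. If it drops, I'll raise it with low-chloride medium at fixed external pH and see whether output returns. Acidifying the medium would be an ambiguous test, because that also inhibits MCTs.

Fourth, I'll count cells and test added L-lactate at matched pH. In T cells, this is the control I most need.

If output holds while permeability stays low, I'll report a working drug that spares glycolysis. I'll argue for export limitation only if, after those checks, flux falls in proportion to permeability at constant intracellular pH.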